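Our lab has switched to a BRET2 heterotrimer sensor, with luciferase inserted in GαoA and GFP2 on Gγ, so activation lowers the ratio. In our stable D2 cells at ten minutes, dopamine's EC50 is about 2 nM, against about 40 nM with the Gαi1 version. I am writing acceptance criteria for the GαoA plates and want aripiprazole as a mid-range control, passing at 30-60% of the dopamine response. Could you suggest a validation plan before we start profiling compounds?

Change that acceptance range, because it is likely to reject good plates. Expect aripiprazole to produce 95-100% of dopamine's drop in ratio. Moving the tags does not remove amplification between receptor and G protein, and your twentyfold potency gap suggests plenty of spare receptors at GαoA. Even a weak agonist can then drive the sensor to its limit.

First, run both ligands up to about 10 µM. Express each decrease from vehicle relative to dopamine's largest decrease, and fit without constraining the plateau. Not every lab sees this saturation, so set the final range from your own repeats, and recheck it if expression or timing changes.

Second, if the two plateaus coincide, use the GαoA plates to detect agonism and measure potency. Move the intermediate control and efficacy ranking to Gαi1 or arrestin recruitment, also read at ten minutes.

Third, for bias profiling, fit the operational model with a shared system maximum and slope within each pathway. Subtract dopamine's transduction coefficient, log(τ/KA), from each compound's. Require a significant difference between pathways, and check it against both G proteins.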